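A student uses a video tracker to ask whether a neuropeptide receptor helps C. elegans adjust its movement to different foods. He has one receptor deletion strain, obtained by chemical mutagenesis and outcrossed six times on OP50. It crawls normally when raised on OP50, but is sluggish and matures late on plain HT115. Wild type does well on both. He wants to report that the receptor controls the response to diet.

**1. Why are six outcrosses insufficient to support his claim?**

A second mutation could cause both defects on HT115 yet go unnoticed on OP50. Its chance of persisting through n selected meioses is (1 − r)^n, where r is its recombination fraction with the deletion. At 5 cM, it survives six about three times in four.

**2. Which experiment matters most?**

He should raise an independent receptor null, several outcrossed homozygous lines and wild type on each food separately, time their development to mid-L4, and track animals at the same stage. All must start as bleached eggs. Even 1% OP50 in the HT115 lawn can soften a defect and let an affected line pass as clean.

**3. How should he interpret the outcome?**

If the independent null or some deletion homozygotes behave normally on pure HT115, a separate mutation is the likely cause. If all his original lines are affected, linkage remains possible. He can credit the receptor when independent alleles share the phenotype and restoring the receptor gene rescues it.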